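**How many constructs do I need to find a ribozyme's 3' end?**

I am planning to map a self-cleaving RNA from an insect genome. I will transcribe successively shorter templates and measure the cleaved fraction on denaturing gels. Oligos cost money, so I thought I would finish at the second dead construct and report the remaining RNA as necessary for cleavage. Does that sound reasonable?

Budget for two or three more beyond the dead ones, including a template that omits the whole predicted structure you were cutting into. Repeated failures can mislead: in chicken cells, a retroviral stability element is weakened by successive 3' trims but works again when trimmed further. That is no proof about ribozymes, but it justifies a few extra lanes.

Run replicates next to full-length and ribozyme-free transcripts. If cleavage reappears, report the shortest cleaving RNA as your boundary in this context. If it stays absent, use your last active template as the working limit.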